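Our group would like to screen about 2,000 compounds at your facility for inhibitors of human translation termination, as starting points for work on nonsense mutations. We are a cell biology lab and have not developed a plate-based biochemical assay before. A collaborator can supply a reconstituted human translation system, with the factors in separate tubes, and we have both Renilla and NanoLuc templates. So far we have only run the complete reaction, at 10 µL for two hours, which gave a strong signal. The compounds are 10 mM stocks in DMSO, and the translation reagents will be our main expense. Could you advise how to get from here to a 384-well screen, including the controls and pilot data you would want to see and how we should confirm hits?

Make termination rate-limiting first, because your two-hour endpoint could miss inhibitors. Without termination, ribosomes may read through the stop and still make active luciferase. This varies between systems, so compare yours with and without eRF1 and eRF3, checking activity and blotting for longer, RNase-resistant products.

1. Translate NanoLuc in bulk without release factors, briefly to limit readthrough, isolate the stalled complexes through sucrose, and freeze aliquots. Confirm that adding eRF1, eRF3 and GTP gives light upon release. If isolation is impractical, use a short reaction with limiting eRF1, provided omitting eRF1 sharply lowers the signal.
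2. Titrate complexes and eRF1 in 5 µL in white low-volume plates, reading during the linear rise.
3. Check DMSO tolerance, then screen at 10 to 20 µM, with 16 wells each of DMSO and no-eRF1 controls per plate.
4. Show us Z′ above 0.5 on two days and a duplicate pilot plate. Budget for about 4,000 wells overall.
5. Retest fresh compound in dose response, counterscreen against free NanoLuc and puromycin-triggered release, then confirm by peptidyl-tRNA hydrolysis and cellular readthrough.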